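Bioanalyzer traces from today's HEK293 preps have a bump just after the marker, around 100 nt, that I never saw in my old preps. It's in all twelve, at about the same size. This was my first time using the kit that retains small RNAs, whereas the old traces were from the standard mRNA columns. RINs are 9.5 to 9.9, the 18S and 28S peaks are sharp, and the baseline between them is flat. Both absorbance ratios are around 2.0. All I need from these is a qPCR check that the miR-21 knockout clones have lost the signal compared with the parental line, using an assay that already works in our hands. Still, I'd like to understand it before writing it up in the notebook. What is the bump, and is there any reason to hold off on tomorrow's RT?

The bump is almost certainly normal small RNA, mostly tRNA with some 5S and 5.8S rRNA, which your old columns largely washed away. With those RINs, sharp peaks and a flat baseline, there's no sign of degradation, so go ahead with tomorrow's RT.

Use equal RNA input, and run your usual small RNA reference alongside a no-template control. Make sure the parental RNA also came from the new kit, since an old prep would be depleted of miR-21.

For the notebook, you could write: "Peak at about 100 nt in all twelve preps, consistent with tRNA and small rRNAs retained by the new kit; RNA intact, RIN 9.5 to 9.9."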